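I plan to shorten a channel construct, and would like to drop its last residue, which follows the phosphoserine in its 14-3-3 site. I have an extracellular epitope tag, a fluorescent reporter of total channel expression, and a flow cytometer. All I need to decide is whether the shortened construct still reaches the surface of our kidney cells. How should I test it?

Best answer: Uneven transfection is the usual concern, but your reporter lets you compare cells at matched expression.

You are removing a part with more than one job, and such edits mislead when their combined effect is assigned to just one. This deletion impairs phosphorylation as well as 14-3-3 binding. It can look like a binding knockout, though the phosphopeptide is only about 3- to 23-fold weaker.

That error requires a claim about affinity, however, and you are making none. A channel stuck inside is equally useless to you whichever defect holds it there.

Simply transfect full-length and shortened constructs side by side. Stain unpermeabilised cells for the tag, use untransfected cells for background, and compare surface signals at equal reporter intensity. Expect delivery to collapse, and keep the last residue if it does.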